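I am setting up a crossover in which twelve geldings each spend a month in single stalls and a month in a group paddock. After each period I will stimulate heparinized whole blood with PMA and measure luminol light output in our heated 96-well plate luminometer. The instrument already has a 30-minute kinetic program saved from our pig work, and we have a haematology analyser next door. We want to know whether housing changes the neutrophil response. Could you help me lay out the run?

Change the saved program to record for at least 90 minutes. Pig blood peaks at about 10–15 minutes, but horse blood with about 0.9 µM PMA at 37.5 °C peaks at around 50–60 minutes. Stopping at 30 would underestimate both peak and total output, and a housing condition that merely slowed the response would appear to weaken it.

1. Schedule the draws so that each sample starts within 30 minutes of collection, and get a neutrophil count from each draw.
2. In an opaque white plate, combine 90 µl of 10⁻⁴ M luminol, 10 µl of blood and 10 µl of 10⁻⁵ M PMA per well. Give every sample a control well with buffer replacing PMA.
3. Hold the plate in the dark at 37.5 °C, limit evaporation with a clear seal, and read every 5 minutes for 90 minutes or more.
4. Try this on a few geldings before the crossover begins. Every stimulated curve should turn downward. If a maximum falls among the last readings, lengthen the program. The equine timing rests on limited evidence from clinical patients, so this pilot decides your final duration. Repeat it if you alter the temperature or PMA concentration.
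5. Divide each reading by that draw's neutrophil count, since housing could change cell numbers as well as activity.
6. Specify the primary analysis now. Fit the whole corrected curves with a mixed model containing housing, period, reading time as a factor, and housing by time. Use a random intercept per horse and autoregressive errors within each run, and test age as a covariate by AIC or BIC.
7. Report peak height and area under the curve as secondary summaries, expecting them to tell much the same story.

Describe any difference as a change in oxidative burst, because its link with stress in horses is still preliminary.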